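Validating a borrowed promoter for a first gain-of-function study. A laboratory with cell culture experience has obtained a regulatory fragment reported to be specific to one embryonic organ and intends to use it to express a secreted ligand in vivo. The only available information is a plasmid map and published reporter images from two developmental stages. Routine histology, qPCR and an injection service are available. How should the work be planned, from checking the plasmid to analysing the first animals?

Test the promoter with a reporter in embryos before committing to the ligand, because two published stages cannot exclude earlier or ectopic activity.

First sequence the whole plasmid, compare the fragment with the genome and the published construct, and establish whether it needs a minimal promoter. Build reporter and ligand versions with an intron, Kozak sequence and polyadenylation signal, retaining the ligand's signal peptide. Confirm secretion and activity by expressing the cDNA from a ubiquitous promoter and applying conditioned medium to responsive cells. Culture cannot establish organ specificity.

Have the backbone-free lacZ reporter injected, and examine founder embryos at a published stage, the early bud stage and the intended endpoint. Section the target and survey other organs for even faint staining, trusting patterns shared by at least three independent integrations.

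Then inject the ligand construct and analyse founder embryos directly, which saves breeding and sidesteps neonatal lethality. Aim for six to ten transgenics, since some will be mosaic or silent. Genotype yolk sacs, fix tissue for histology, and measure transgene RNA and a pathway target by qPCR, including controls without reverse transcriptase. Score blind against nontransgenic littermates, looking for a recurring phenotype that tracks expression, and inspect neighbouring tissues because the ligand can spread.

A ligand that maintains progenitors may preserve cells that normally use the promoter only briefly, so the reporter could underestimate where it ends up expressed. To check, include developmentally related, ligand-responsive organs from every founder in the histology and qPCR (lung for Pdx1-driven FGF10, for example). Sample each lobe or region separately, since only one may be affected.

If expression is tolerated, establish two or three lines. Use doxycycline control if it proves lethal, or safe-harbour integration if position effects dominate.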